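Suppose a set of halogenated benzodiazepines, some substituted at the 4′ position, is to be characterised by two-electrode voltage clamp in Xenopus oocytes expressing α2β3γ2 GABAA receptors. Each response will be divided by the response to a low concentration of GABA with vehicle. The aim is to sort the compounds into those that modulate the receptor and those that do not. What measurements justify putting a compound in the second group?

At compound concentration c, the usual curve measures

R(c) = I(GABA + compound) / I(GABA + vehicle).

With flumazenil, the corresponding ratio is

F(c) = I(GABA + flumazenil + compound) / I(GABA + flumazenil + vehicle).

An inert compound gives R = F = 1. However, in patch-clamped cells expressing human α1β2γ2 receptors, certain 4′-halogenated benzodiazepines give R near 1 while F falls to roughly 0.60–0.75. R therefore cannot determine F, which needs its own measurement. For α2β3γ2 in oocytes, that is grounds for testing.

Obtain both ratios near GABA EC10 across 0.96–3000 nM in four or more independent experiments. Pre-apply compound without GABA, and for F include 3000 nM flumazenil throughout, having checked that it blocks diazepam.

F can also fall because flumazenil raises the denominator and the compound reverses that rise. Hence, within one oocyte, the rundown-corrected current with flumazenil and 3000 nM compound must lie clearly below both GABA alone and GABA plus flumazenil.

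Classify compounds meeting that condition as inhibiting in the presence of flumazenil. Reserve the second group, headed "no detectable modulation under these conditions", for those with both ratios flat.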